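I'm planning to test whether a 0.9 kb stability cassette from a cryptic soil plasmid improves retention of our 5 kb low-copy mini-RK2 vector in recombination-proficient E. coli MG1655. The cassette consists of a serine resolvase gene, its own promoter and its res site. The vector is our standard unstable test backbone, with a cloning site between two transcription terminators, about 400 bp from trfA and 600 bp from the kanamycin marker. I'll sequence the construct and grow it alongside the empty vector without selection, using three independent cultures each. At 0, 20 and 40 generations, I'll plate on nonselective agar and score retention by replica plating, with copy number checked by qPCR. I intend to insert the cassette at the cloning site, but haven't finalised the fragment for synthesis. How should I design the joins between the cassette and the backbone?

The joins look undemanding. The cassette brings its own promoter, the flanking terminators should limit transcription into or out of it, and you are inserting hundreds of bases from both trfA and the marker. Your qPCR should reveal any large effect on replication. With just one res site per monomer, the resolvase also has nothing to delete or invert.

Could anything the cassette encodes reach past the terminators? That would be a real concern with a partition cassette whose ParB protein loads at parS and spreads along the DNA. Such a protein can silence neighbouring genes, and with trfA and the marker so close, it could make a working cassette look useless. Your fragment, however, encodes only a serine resolvase, which binds locally at res and converts plasmid dimers back to monomers. There is no spreading protein for the joins to contain.

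Orientation should not matter, because a dimer carries its two res sites in direct repeat either way. MG1655 can form those dimers, and your comparison with the empty vector will show whether the cassette improves retention of this backbone.

Order the whole 0.9 kb with its native spacing intact, adding your usual restriction ends or about 25 bp of vector overlap at each end. Insert it directly between the existing terminators, sequence the construct and run the assay as planned.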